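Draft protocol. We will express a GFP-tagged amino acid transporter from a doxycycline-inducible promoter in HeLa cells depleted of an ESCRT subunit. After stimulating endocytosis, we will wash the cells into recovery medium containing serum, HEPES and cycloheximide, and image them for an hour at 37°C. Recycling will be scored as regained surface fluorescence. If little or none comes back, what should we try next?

Comments. Before strengthening the depletion or changing the stimulus, consider that every recovery dish contains a translation inhibitor. When the means of excluding new protein is applied to all samples, any effect it has on old protein is invisible, and gets attributed to the cells. Here you could discard a real recycling route because the recovery medium closed it.

There is a precedent in yeast, where cycloheximide prevents detectable return of the permease Fur4 in an ESCRT mutant that otherwise recycles it efficiently. The evidence is narrow and the cause unknown, so your transporter needs its own test.

1. Induce a pulse of expression and withdraw doxycycline. Determine when new delivery to the surface becomes negligible, which may take many hours.
2. Stimulate endocytosis in matched dishes, then let them recover with or without cycloheximide.
3. Measure surface signal at about 3, 10, 30 and 60 minutes, relative to its level before stimulation. Report recycling from the drug-free dishes.
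4. If the signal returns only without cycloheximide, remove it from the standard medium. Keep it for comparing internalization in depleted and control cells, where suppressing return should help to separate slow entry from increased recycling.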